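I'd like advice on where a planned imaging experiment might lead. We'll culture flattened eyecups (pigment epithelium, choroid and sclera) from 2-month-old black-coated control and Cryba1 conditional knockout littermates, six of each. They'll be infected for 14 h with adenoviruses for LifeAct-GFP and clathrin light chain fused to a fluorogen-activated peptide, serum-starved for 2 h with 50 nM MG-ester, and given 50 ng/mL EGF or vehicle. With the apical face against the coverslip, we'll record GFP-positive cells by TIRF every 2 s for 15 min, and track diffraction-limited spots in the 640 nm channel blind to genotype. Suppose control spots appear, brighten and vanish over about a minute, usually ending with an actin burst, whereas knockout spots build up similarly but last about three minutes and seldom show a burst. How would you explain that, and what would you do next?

A pigment epithelial cell here loses its retina, spends 14 hours with adenovirus and two without serum, and is then laid against glass. Its long apical microvilli could hold the pit-forming membrane beyond the roughly 100 to 200 nm evanescent field, so spots might merely be structures drifting into view. However, microvilli are likely to shorten and flatten under this handling, and gradual brightening followed by an actin burst and disappearance within a minute is characteristic of endocytosis. Drift would hardly produce that sequence. Similar build-up in knockouts also argues that comparable structures are being seen.

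During recording, melanin could absorb light and stress the cell, while confinement could raise membrane tension. Both genotypes share the pigment and mounting, though, and controls retain normal kinetics. Such stress would have to triple lifetimes selectively in knockouts, which is unlikely and would probably show as slowing over the 15 minutes.

The likeliest explanation is that, without βA3/A1-crystallin, clathrin coats assemble normally but are delayed at late invagination or scission because actin is poorly recruited. Actin assistance is particularly important at apical membranes. The data do not yet show whether the crystallin acts directly or through altered apical organisation, or whether EGFR is the affected cargo.

The next step is to re-express Cryba1 and look for restored bursts and one-minute lifetimes. Dynamin and Arp2/3 reporters would locate the delay, and Arp2/3 inhibition in controls should mimic it. Comparing EGF with vehicle, alongside labelled EGF and transferrin uptake, would show whether the defect is general or receptor-selective.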